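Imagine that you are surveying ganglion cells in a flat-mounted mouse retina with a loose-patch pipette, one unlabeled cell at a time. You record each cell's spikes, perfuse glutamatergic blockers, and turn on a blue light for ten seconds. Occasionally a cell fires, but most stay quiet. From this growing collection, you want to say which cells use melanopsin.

Those spikes arise when synaptic current and melanopsin current together carry the membrane past threshold. In an M1 cell, melanopsin can do that alone. In other types, it probably just strengthens firing that the synapses have started. Your pipette reports only spikes, so after blockade perhaps two thirds of the candidates look like any other silent cell.

We therefore ask the question twice, starting while the circuit still works. Take two spectra that neither cone opsin can distinguish, both saturating rods, with one driving melanopsin much harder. Interleave ten steps of each, ten seconds on and eighty off. Does the melanopsin-rich step produce more firing in its last five seconds, at p below 0.0025? And is there no equivalent gain in its first half second? Melanopsin is slow, so we need both answers to be yes.

Only then do we apply the blockers. Passing either test makes the cell a putative ipRGC. Very few pass both, so insisting on confirmation would discard nearly everything.

Laboratories disagree on how well this works. Try it on melanopsin knockouts to learn how often your own rig fools you.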